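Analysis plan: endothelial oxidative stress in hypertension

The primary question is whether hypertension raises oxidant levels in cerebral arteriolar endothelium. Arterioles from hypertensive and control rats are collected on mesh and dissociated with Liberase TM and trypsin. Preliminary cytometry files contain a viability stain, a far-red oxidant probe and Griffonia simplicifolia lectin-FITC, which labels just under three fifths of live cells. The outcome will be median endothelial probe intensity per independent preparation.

The combination of rat arterioles and this digestion determines which gate is valid. Under these conditions the lectin, though an endothelial marker in mouse brain, labels smooth muscle and leaves CD31-positive cells negative. A lectin gate would probably attribute a muscle response to endothelium, so the preliminary files cannot answer the primary question.

New acquisitions will include CD31 and CD11b on separate fluorophores. The primary outcome will be measured in live, single, CD31-positive, CD11b-negative cells. Lectin-positive cells negative for both antibodies will be analyzed separately as presumptive vascular smooth muscle.

Because supporting evidence is limited, findings vary among laboratories, and disease could alter binding, we will first plot lectin against CD31 in each group. Two single-positive populations are expected. Substantial double staining will rule out assigning identity by lectin alone.

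The word "presumptive" will be dropped only after quantitative RT-PCR of sorted cells, compared with whole cortex and the antibody-positive fraction, shows enriched Acta2 and Myh11 and depleted endothelial, myeloid, glial and neuronal markers.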